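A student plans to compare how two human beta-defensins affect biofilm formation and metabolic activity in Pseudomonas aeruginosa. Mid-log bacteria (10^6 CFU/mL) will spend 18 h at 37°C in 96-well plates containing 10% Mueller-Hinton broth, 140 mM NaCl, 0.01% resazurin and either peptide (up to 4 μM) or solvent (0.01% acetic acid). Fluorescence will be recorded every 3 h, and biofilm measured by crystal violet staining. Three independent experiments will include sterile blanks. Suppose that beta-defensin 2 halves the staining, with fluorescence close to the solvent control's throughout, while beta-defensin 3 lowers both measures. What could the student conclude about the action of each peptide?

Resazurin assays grew up around milk testing and cultured cells, and they assume that the dye is not exhausted and that the cells do not make a competing signal. Dense Pseudomonas cultures can strain both assumptions by reducing resorufin further to a non-fluorescent product and by making pigments. To hide substantial inhibition, however, saturation would have to dominate nearly the whole curve. You start at a modest density in dilute broth, with roughly 400 μM dye, and read every three hours, so appreciable killing or slowed growth should show as a delayed rise even if the endpoints converge. Pyoverdine fluoresces at much shorter wavelengths than resorufin and should contribute little.

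Crystal violet staining was established largely on firmly adherent staphylococci, and relies on biomass staying put during washing and binding dye in proportion to its amount. P. aeruginosa generally forms a suitable adherent layer, although often as a ring at the air-liquid interface, which the stain must cover. A cationic defensin could conceivably compete for dye-binding sites, but it would need to block about half of them. With unbound peptide washed away and a typical stain supplying millimolar dye against at most 4 μM peptide, that is unlikely.

The student can therefore conclude that beta-defensin 2 reduces attached biofilm biomass by about half without detectably reducing overall metabolic activity. That points to an effect on attachment, matrix or retention rather than killing, and fits the weakening of its bactericidal activity at 140 mM NaCl. It does not identify which of those processes is affected, and the whole-well fluorescence does not report separately on the attached cells. Beta-defensin 3, which tolerates salt better, most likely reduces biofilm at least partly by killing bacteria or inhibiting their growth. Viable counts would help distinguish those two, and an additional biofilm-specific action remains possible.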